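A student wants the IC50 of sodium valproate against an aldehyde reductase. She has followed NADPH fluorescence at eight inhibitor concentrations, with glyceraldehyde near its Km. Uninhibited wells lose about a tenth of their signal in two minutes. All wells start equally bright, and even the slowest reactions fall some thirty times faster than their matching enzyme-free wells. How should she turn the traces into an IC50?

Most people would subtract the blanks and fit, and here that is right. Signal loss equals q × v + b, where q is NADPH brightness, v is enzymatic rate and b is background loss. Subtraction leaves q × v plus any background mismatch.

With slow turnover and a quenching inhibitor, that mismatch can dominate, producing negative rates and requiring product measurement by chromatography and mass spectrometry. Here, equal brightness shows that q is constant, and every reaction far outruns its blank. Express net slopes as percentages of the uninhibited control and fit activity = 100/[1 + ([I]/IC50)^h], with h the slope factor.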